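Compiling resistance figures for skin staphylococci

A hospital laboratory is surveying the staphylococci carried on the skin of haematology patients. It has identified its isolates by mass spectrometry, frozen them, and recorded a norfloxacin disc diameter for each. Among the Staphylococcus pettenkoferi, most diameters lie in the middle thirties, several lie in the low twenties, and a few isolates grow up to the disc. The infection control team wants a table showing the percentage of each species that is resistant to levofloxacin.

Most people would begin by sorting the diameters at the EUCAST screening cutoff of 17 mm and counting everything that passes as "susceptible, increased exposure" (I). For S. pettenkoferi, this can undercount resistance. Its usual zone is about 36 mm, so a resistant isolate can lose more than 10 mm and still clear the cutoff comfortably. The isolates in the low twenties are the ones most at risk of being miscounted. Satisfactory control strains offer no protection, because the diameters themselves are correct.

Build the table as follows.

1. Separate the records by species, keeping one isolate of each species per patient. Compare every zone with the usual size for its species as well as with the cutoff.
2. Withhold a category from any S. pettenkoferi that passes with less than roughly 30 mm, and measure its levofloxacin minimum inhibitory concentration (MIC). This step matters most.
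3. Measure MICs for isolates below 17 mm too, since some resist norfloxacin alone.
4. Apply EUCAST version 15, under which an MIC above 1 mg/L is resistant and one above 0.001 up to 1 mg/L is I. List isolates that need an MIC but cannot be tested as "not determined", with an explanation.
5. Where disc and MIC disagree, use a second method, such as a gradient strip after broth microdilution. Sequencing gyrA and parC adds support. Count confirmed resistance whatever the disc showed.

The 30 mm trigger is a cautious suggestion resting on sparse evidence. To check it, obtain MICs for the large-zone isolates as well, plot zone against MIC, and place the trigger near the lower edge of the main cluster. The screen's miss rate is the number of resistant isolates that passed divided by all resistant isolates, and it will be imprecise when numbers are small.

Most passing results will prove correct, and well-validated species such as S. aureus can be screened as usual.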